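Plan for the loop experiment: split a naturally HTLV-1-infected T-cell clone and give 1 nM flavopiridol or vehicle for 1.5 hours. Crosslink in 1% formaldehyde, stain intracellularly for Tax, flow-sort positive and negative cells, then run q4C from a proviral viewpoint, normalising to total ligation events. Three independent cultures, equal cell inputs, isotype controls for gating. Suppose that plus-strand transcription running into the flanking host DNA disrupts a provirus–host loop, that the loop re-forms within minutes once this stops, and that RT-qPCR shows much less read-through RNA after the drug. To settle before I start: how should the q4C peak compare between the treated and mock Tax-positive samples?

Let's follow the cells through. In mock Tax-positive cells, transcription runs into the flank and disrupts the loop. Flavopiridol inhibits CDK9, so new polymerases stall near the promoter while those already elongating run off. At roughly 2 to 4 kb per minute, they clear the provirus and nearby flank well within our 90 minutes. We might doubt that 1 nM is enough, but the fall in read-through RNA answers that.

What else does the drug do? It cuts off new tax mRNA, so we could lose our sorting marker and end up comparing different populations. For that to matter, much of the Tax protein would have to disappear in 90 minutes. Existing mRNA keeps being translated for a while, and the protein turns over on a scale of hours, so we expect slight dimming at most. Tax staining therefore still identifies cells that were transcribing when we added the drug. Similar positive fractions and intensities at the sort will confirm this.

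Could the handling create or erase a difference? The trace of vehicle is matched between arms. Formaldehyde can mask some Tax epitope, and permeabilisation and sorting can cost us material, but both arms get the same treatment. Crucially, we crosslink first, so washing out the drug during staining cannot restart transcription, and the loop cannot re-form in mock cells waiting at the sorter. Normalising to total ligation events handles differences in yield, and one local peak should barely move that denominator.

So we expect a higher q4C peak in the treated Tax-positive sample than in the mock Tax-positive sample, recovering towards the Tax-negative level. Recovery may be partial if some read-through persists. The cells still contain Tax, but the transcription that disrupted the loop has largely stopped, and we can run the experiment as planned.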